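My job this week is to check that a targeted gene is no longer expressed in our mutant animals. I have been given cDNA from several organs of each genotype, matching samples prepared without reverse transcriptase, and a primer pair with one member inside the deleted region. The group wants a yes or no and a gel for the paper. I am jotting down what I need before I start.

I am tempted to score band or no band, but that assumes the deleted sequence exists nowhere else. An mRNA may once have been reverse transcribed and inserted at another locus. If that retrocopy is expressed and fits my primers, a true null will look positive, and my minus-RT tubes will give no warning.

So my first task is to query the available assemblies with the spliced transcript for intron-free matches. I do not know how likely a hit is, but looking is cheap.

If there is one, I need a readout of identity. I will find a restriction site that only the real gene's amplicon has and run each genotype with and without enzyme. Pure parental product must cut completely. My answer is yes if the fragments seen in wild types vanish in mutants. I will also sequence several clones of whatever remains and map them to the genome.

Without a matching expressed copy, I expect blank mutant lanes. In either case, I need another primer pair outside the deletion to catch exon-skipped transcripts.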